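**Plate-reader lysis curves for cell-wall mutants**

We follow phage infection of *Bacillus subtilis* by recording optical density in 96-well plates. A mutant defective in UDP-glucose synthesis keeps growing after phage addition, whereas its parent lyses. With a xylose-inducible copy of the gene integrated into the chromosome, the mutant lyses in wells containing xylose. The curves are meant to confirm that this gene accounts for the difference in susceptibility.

1. Build a mutant carrying the empty integration cassette. Xylose changes the sugar supply along with expression, so lysis on induction could occur without the gene.
2. Run this strain, the parent and the complemented mutant with and without xylose, using equal starting densities and phage doses. The parent alone cannot expose sugar rescue because it already lyses.
3. Include phage-free wells for every combination, because xylose may alter growth. At a fixed time, calculate killing as 1 − (density with phage ÷ density without phage), using blank-corrected readings.
4. Examine the empty-cassette mutant in xylose first, and credit the gene only with killing beyond that level. Keep this control even if pathway maps show no bypass and wall sugar assays show no recovery, since a little receptor may permit infection.
5. If both mutants lyse equally, switch to the native promoter or a non-sugar inducer, because the run cannot demonstrate complementation.

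Evidence for inducer rescue comes from limited plate assays in another species. These wells tell you whether it occurs in your cultures.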